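Dear student,

Whatever you do to a sample may also act on the means by which you observe it.

Deleting bacterial efflux pumps raises the activity of hutA, a gene used to signal iron hunger. The cause is an envelope stress response that also controls the gene, and other iron indicators do not budge.

Conversely, a pulse of bafilomycin can wipe out the usual stain for senescent cells, probably by disrupting the enzyme that develops the colour. The cells look senescent by other measures, but the stain says that they have gone.

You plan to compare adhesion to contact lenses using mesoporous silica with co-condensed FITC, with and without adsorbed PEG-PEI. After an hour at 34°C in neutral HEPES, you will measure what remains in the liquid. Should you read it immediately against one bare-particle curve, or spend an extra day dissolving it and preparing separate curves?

Your modification, too, can reach the indicator and shift it whatever happens to adhesion. The coating stands where the deletion and the drug stood, and fluorescein errs downward like the stain. Faint liquid would persuade you that coated particles cling wonderfully to lenses.

Take the extra day. Though its cationic charge suggests a gain, PEG-PEI can cost these particles roughly 80 to 95% of their brightness. That estimate rests on little evidence, so compare your stocks at equal silica concentration. Then make standards from each dosing suspension in the same buffer, rock them and the samples overnight in 1 M NaOH, and read each set against its own curve at 490/520 nm.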